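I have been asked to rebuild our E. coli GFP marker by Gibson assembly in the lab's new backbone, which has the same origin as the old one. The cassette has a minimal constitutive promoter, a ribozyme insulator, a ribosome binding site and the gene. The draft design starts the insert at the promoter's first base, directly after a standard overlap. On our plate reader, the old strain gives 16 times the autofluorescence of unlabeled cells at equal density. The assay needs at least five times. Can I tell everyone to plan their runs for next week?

The reading on that plate depends on how often RNA polymerase starts transcription, and the enzyme touches DNA upstream of the -35 box as it binds. Our promoter is so short that the new overlap will lie in that region. Even a different four-base scar there can shift expression more than tenfold, so an identical cassette promises me little. The ribozyme acts on RNA that has already been made and cannot help.

I should work out the margin first. A strain at B times autofluorescence that loses f-fold ends up at 1 + (B - 1)/f. Nobody has measured this junction, so I will allow f = 10. That gives 1 + 15/10 = 2.5, half of what we need. The runs must wait for a measurement.

My simplest option is to carry the original junction and its upstream DNA along with the promoter. I will try that first. I am tempted to design a bland spacer instead, but spacers without obvious structure or promoter motifs still give unpredictable expression.

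If the old junction cannot stay, I will measure the reporter behind each junction we intend to use, take the old strain as my target, and build a library in the worst context. Inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, will put 36 random bases just ahead of the promoter. DpnI digestion and blunt ligation follow. Shorter spacers seem less consistent, though the evidence is thin.

I will run about two 96-well plates of clones on the shared cytometer, compare geometric means with the old strain, then retest and sequence the matches. If nothing matches, I will change the promoter or ribosome binding site. The chosen spacer and promoter become one part, which I will check behind a second junction. Since polymerase can reach beyond 36 bases, I will also measure the finished plasmid.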